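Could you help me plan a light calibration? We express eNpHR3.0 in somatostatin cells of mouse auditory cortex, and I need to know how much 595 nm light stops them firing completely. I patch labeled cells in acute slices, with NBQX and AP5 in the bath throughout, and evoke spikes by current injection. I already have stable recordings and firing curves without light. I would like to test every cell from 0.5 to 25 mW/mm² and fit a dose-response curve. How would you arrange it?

Active cortex depends on inhibition to keep recurrent excitation stable. That is why strongly silencing interneurons in an awake animal can erase sensory responses and leave persistent bursting, affecting later trials with or without light. There, you would stop at the first intensity that clearly increases spontaneous firing. The danger has no known threshold and labs report different outcomes, so you would also check light-off activity before and after exposure.

Your bath, however, contains NBQX and AP5. With fast glutamatergic transmission blocked, there is no recurrent excitation to escape control, and your pipette supplies the drive. Go ahead with the full series.

1. Measure power at the specimen and divide by the illuminated area. Choose about eight logarithmically spaced intensities across your range.
2. Let each cell settle, then note its resting potential, input resistance, and access resistance.
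3. Choose a current step that produces a reliable spike train. Use the same rule for all cells, such as twice the threshold current, because the light needed depends on the drive.
4. Present the intensities in shuffled order with several repeats, pairing each illuminated step with an identical dark step.
5. Keep pulses short and allow recovery between them, since halorhodopsin loads cells with chloride and its current declines during prolonged illumination. Count any rebound spikes separately.
6. Calculate percentage suppression as 100 × (dark spikes − light spikes)/dark spikes. Fit each cell's curve, and report the half-maximal intensity and the lowest intensity that abolishes spiking. Include cells that never fall silent in your report.
7. Recheck the measurements from step 2 and apply your usual drift criteria. Test the highest setting on opsin-negative cells to assess heating.

The resulting curves will tell you how much light silences these cells at that injected current in your slices.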